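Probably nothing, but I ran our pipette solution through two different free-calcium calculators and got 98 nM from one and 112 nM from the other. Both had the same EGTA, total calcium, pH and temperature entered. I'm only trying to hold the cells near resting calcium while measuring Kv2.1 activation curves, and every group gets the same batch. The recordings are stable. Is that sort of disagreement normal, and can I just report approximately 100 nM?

Yes, that is normal, and reporting approximately 100 nM is fine. Calculators use slightly different binding constants and corrections for ionic strength and temperature, which easily accounts for a 14% difference. The real uncertainty is larger anyway, since a pH error of just 0.03 units shifts free calcium in EGTA by about that much.

Both values are in the resting range, and the difference should not matter for your Kv2.1 activation curves, particularly as every group gets the same batch.

In the methods, give the total calcium and EGTA, any magnesium and ATP, the pH and the temperature. Then state that free calcium was calculated to be approximately 100 nM, naming the calculator and version you used. That lets anyone reproduce the solution, and you can carry on recording with it as it is.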